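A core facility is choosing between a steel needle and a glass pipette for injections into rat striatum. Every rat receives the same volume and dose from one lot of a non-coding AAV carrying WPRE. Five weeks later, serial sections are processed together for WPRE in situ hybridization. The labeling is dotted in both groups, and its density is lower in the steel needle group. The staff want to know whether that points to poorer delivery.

**1. When does WPRE density mislead about delivery, and is this such a case?**

It misleads when a vector lacking an open reading frame is compared with one encoding a protein. Non-coding RNA tends to give weaker, punctate signal at equal delivery, probably through nuclear retention or faster decay. Here every rat received the same construct, so RNA handling is shared and density is a reasonable delivery check.

**2. How should the staff compare the groups?**

They should use ordinary densitometry. With group labels hidden, they outline the striatum at matched levels and image it with fixed settings sensitive enough to capture the dots. They subtract background from uninjected tissue and average the sections within each rat. They then report the difference between group means with a confidence interval, counting each rat once.

**3. What does the lower density mean?**

If the difference is clear against the variation among rats, and tissue quality is comparable, it supports poorer delivery with the steel needle. The dotted appearance is expected of this construct in both groups and cannot explain a gap between them.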